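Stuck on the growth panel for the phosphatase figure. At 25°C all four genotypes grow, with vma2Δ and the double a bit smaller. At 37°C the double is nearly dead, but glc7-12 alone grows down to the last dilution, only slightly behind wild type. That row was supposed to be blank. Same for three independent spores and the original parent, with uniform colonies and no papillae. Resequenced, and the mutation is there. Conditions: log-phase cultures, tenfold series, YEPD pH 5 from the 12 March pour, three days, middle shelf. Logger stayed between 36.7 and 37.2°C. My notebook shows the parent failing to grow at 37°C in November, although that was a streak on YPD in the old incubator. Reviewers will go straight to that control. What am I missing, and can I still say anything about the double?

It's very likely the medium. YEPD buffered to pH 5 suppresses the temperature sensitivity of glc7-12, so the single grows at 37°C while the double with vma2Δ barely does. November's test used plain YPD, where it should fail. Whether acidity or the buffer salts cause the rescue is unclear. The sequence, independent spores and uniform colonies argue against reversion or suppressor mutations.

To confirm, put all four genotypes and the parent on YPD, the March pour and fresh pH 5 plates, both spotted and streaked, at 25 and 37°C.

1. If glc7-12 fails only on YPD at 37°C, as expected, the rescue depends on the medium. Show both media.
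2. If only the March pour supports it, check the pH and recipe of both batches.
3. If it grows on YPD too, the old incubator may have run warm. Try 38°C, provided wild type and vma2Δ cope.
4. If only the streaks fail, inoculum or growth phase explains November.

You can still say that glc7-12 and vma2Δ show a synthetic growth defect at 37°C on pH 5 YEPD, provided the double is clearly worse than the two single defects combined on that plate. You can't call the condition restrictive for growth or infer a mechanism, and growth doesn't prove that every Glc7 function is restored. Independent doubles and rescue by a GLC7 plasmid would secure the claim.

A blank glc7-12 row would actually have hidden the interaction, so keep this panel, with the plain YPD control beside it and the suppression noted in the legend for the reviewers.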